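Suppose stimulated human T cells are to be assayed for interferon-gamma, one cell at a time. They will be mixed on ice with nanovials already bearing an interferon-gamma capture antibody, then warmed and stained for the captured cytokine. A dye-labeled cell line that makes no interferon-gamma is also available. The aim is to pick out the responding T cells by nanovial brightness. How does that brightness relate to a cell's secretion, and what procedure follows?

The capture antibody is already active while all the cells share one liquid. It binds cytokine regardless of origin, and ordinary washing does not undo the binding. We can therefore write:

Measured signal = staining background + signal acquired during loading + signal acquired during warm capture.

Only the last term is wanted. The obvious approach assumes that ice makes the middle term zero. For IgG from cultured human B cells in nanovials, that assumption fails, since cups holding IgM-positive cells gain false signal in the cold. Soluble anti-IgG, at 25 µg/mL in the cell suspension before loading, reduces it without abolishing it.

The equation tells us when a blocker should be present. To shrink the middle term, it must arrive before cells meet nanovials. To spare the last term, it must leave before warming. Its benefit is not established for interferon-gamma, so we need to watch both terms. Known non-secretors reveal the unwanted signal, while the bright population reveals any loss of real signal. This gives the following test.

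1. Mix the labeled non-secreting cells into the T cells and divide the batch in two.
2. Add a soluble antibody against interferon-gamma to one portion, and leave the other without it.
3. Without washing, combine each portion with nanovials on ice at the same density, and let them load undisturbed for the same time.
4. Collect each on a strainer and rinse twice to remove free cells and blocker.
5. Recover both into warm, blocker-free medium and rotate at 37 °C. Interferon-gamma from T cells can be collected for three hours, so the 30 minutes used for B-cell IgG is no limit here.
6. Stain on ice, and compare the labeled cells and the bright population between portions.

Use the blocker if the non-secretors fall while the responders stay bright. Otherwise proceed without it, and in either case identify responders against the non-secretors in their own tube.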